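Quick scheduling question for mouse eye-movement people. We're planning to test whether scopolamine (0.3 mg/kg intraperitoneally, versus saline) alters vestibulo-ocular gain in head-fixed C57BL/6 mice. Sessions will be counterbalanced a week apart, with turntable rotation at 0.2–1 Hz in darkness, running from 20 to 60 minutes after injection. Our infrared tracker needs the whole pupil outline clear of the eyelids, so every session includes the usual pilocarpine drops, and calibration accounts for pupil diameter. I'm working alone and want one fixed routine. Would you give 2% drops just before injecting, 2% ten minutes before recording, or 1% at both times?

In darkness a mouse pupil opens widely enough to run under the eyelids, which is why the pilocarpine is there. It constricts the pupil by stimulating muscarinic receptors on the iris sphincter. Scopolamine blocks those same receptors, and an intraperitoneal dose reaches the eye as well as the brain. At 0.3 mg/kg, substantial dilation during your recording window is a serious risk.

Could timing get around that? Drops before injection might give an initial constriction, but scopolamine would be taking effect as recording began. Drops ten minutes before recording would meet a block already developing, and splitting the dose changes neither problem. The antagonism is competitive, so concentrated local pilocarpine might partly overcome it, but none of these schedules can be assumed to hold the pupil small for forty minutes.

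Would the calibration rescue the data? It corrects for diameter while the outline is visible, but cannot recover an edge hidden by an eyelid. Frames would be lost mainly under scopolamine, perhaps especially at eccentric eye positions, which could bias the fitted amplitude and resemble a gain change. Counterbalancing and a week's washout do not remove an artefact that follows the drug.

The obvious substitutes are unattractive too. Physostigmine still relies on the blocked receptors, more pilocarpine raises the risk of systemic effects, and lighting the room introduces visual stabilisation of gaze.

So I would not fix any of the three schedules yet. First run a short pilot in a few mice with the full scopolamine dose and 2% drops ten minutes before recording, which keeps the drops closest to the measurement. Watch the outline in darkness, during rotation, through to sixty minutes. If it stays clear in every animal, use that routine for both conditions. If it clips, as I think likely, drop the pilocarpine and record both conditions with a method independent of the pupil, such as a small implanted eye magnet and magnetic sensor.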